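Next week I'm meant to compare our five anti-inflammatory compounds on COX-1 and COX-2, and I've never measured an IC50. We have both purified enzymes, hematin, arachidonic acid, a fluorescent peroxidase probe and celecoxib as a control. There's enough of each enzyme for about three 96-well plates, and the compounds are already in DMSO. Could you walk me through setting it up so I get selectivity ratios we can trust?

Use one plate per enzyme to find a linear enzyme dose and check celecoxib, leaving two for independent runs. Six compounds at seven concentrations in duplicate leave twelve wells for DMSO and no-enzyme controls. Try fivefold dilutions from 100 µM, recentring for the repeat.

Use 100 mM Tris pH 8, 1 µM hematin and 1% DMSO throughout. Preincubate for exactly 15 minutes, since many COX inhibitors bind slowly. Add probe and fresh 10 µM arachidonic acid, then read initial rates immediately, because COX inactivates itself.

Fit four-parameter curves and divide the COX-1 IC50 by the COX-2 IC50, reporting a limit if inhibition never reaches 50%. Celecoxib should clearly favour COX-2.

Antioxidants and quenchers can mimic inhibition, so counterscreen with horseradish peroxidase and peroxide, and check suspects by prostaglandin ELISA.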